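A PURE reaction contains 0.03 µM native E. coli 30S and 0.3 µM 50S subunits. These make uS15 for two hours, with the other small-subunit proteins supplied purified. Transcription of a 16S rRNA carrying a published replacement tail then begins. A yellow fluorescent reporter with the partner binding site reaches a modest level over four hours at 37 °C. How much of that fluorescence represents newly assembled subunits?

Two populations can produce light. Ignoring competition, blank-corrected fluorescence is

F = Na + Eb,

where N and E are the amounts of native and new subunits, and a and b are their outputs per subunit. Equating F with assembly assumes Na is negligible. Yet subunits built from unmodified parts are weak, so even a small Na can rival Eb.

To isolate Na, set E to zero by omitting the 16S template. In parallel, run a reporter with a normal Shine–Dalgarno (SD) sequence, giving Nc. Then

leak = Na/Nc.

Measure this yourself first, because findings conflict, spanning undetectable to about 0.1. Next, test equal amounts of engineered and native subunits separately on the candidate reporter:

discrimination = b/a.

Seek low leak and high discrimination. If the published pair leaks, you can try complementing both the standard strong SD and the anti-SD, preserving antiparallel pairing and start-codon spacing. Supply bS1, which this pair needs. Leak can drop to background, around 0.02, although that needs remeasuring.

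Neither ratio involves new subunits reading other messages, so orthogonality need only be one-sided.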